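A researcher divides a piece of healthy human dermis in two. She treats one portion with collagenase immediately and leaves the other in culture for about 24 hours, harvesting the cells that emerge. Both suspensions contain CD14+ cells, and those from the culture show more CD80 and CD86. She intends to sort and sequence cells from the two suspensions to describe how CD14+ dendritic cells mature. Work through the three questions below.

**Question 1. What would a comparison of all CD14+ cells measure?**

It would measure maturation combined with a change in cell composition. Even without autofluorescent cells, the digest holds both CD1c− macrophages and CD1c+ dendritic cells, and essentially only the latter emigrate. Macrophage transcripts would seem to switch off. Dendritic-specific transcripts, no longer diluted, would seem to climb by roughly 1/(1−f), with f being the macrophages' fraction of digest RNA. At one half, that is a false twofold rise.

**Question 2. How should she obtain comparable samples?**

The decisive choice is to take **CD14+CD1c+ cells from both suspensions**. She should use a marker-sparing collagenase, such as a tested type IV, and rehearse the isolation to learn whether she gets enough of these uncommon cells.

At the sorter, she keeps live, single CD45+HLA-DR+CD3−CD19− cells, rejects autofluorescent and XCR1+ events, and plots CD14 against CD1c. Fluorescence-minus-one controls for each suspension locate the double-positive quadrant. Weak CD1c staining counts, as the marker fades slightly during culture. She omits the CD14−CD1c+ cDC2 and collects the digest's CD14+CD1c− cells in another tube as a macrophage reference.

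**Question 3. What must she verify before trusting the result?**

Since the supporting evidence is sparse and other laboratories report mixed findings, she should test the split herself. Digesting the cultured dermis should recover CD1c− cells that are scarce among emigrants. Culturing each fresh subset for a day should show no conversion to CD1c positivity.

Fresh targets should show high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. CD80 and CD86 should rise, although CD83 may not. None of these belongs in her gates. If the falling genes mirror her macrophage reference, she should suspect an impure sort.

Finally, digestion may itself start maturation, culture has other effects, and her conclusions may not extend to inflamed tissue.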